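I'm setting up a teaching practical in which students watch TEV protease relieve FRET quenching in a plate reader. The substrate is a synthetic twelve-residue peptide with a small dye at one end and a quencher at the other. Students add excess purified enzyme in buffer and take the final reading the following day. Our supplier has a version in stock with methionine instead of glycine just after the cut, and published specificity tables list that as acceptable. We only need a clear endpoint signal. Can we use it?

Yes, that is a reasonable substitution. The time to distrust those tables is when cleavage is already struggling, as it can be in mammalian cells with a site directly beside a folded protein. Much of that substrate may survive overnight, and methionine can slow the reaction enough to leave almost all of it intact.

Your substrate is a short peptide with no folded domain to obstruct the enzyme. You also supply excess purified protease and allow a long incubation, so the in vitro preferences are the right guide. You have no reason to add a spacer or pay for a custom glycine version.

Order the stock peptide and do the ordinary rehearsal before class. Include buffer blanks, peptide without enzyme and peptide with enzyme. Seal the plate, protect it from light, and keep the peptide dilute enough for fluorescence to be linear with concentration. Subtract the blank and confirm that the signal has leveled off by the planned reading time. The rise may be slower than with glycine, but the endpoint should serve your lesson.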